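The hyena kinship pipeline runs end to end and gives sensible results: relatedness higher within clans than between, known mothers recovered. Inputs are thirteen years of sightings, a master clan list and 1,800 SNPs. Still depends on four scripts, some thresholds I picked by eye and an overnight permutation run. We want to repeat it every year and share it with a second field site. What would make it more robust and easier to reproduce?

I'd turn it into one command with one settings file per site, keeping today's results as the reference.

1. Chain the four scripts with targets or Snakemake, use Git, and lock package versions.
2. Move the thresholds into the settings file, vary each to see which matter, and calibrate kinship cutoffs against known mothers and simulated pairs.
3. Check inputs automatically for unmatched IDs, duplicate genotypes and impossible dates, and archive each year's clan list.
4. Seed and parallelise the permutations, using 100 for testing and the full run annually.
5. Make recovery of known mothers an automatic test, and include a small example dataset.

The second site should estimate its own allele frequencies and recalibrate the cutoffs. If you'll pool data, genotype some samples at both labs first.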